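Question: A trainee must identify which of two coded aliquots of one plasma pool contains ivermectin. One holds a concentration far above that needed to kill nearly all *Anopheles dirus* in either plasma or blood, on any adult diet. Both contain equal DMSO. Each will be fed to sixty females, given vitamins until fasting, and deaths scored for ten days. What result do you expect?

Answer: Solvent toxicity cannot separate the groups, because their DMSO is matched.

A substitute meal and a supplemented diet can both shift a dose-response curve without harming controls. For unexplained reasons, plasma weakens ivermectin's effect on *An. dirus* relative to whole blood, yet strengthens it in *An. minimus*. Vitamins continued until fasting also raise the *An. dirus* LC50, an effect largely avoided by stopping at 48 hours.

Such shifts mislead when the conclusion depends on where the curve lies. Here the choice is between no drug and an overwhelming dose, and no potency is being estimated. Nearly all of one group should die, while most of the other survives. Feed the aliquots as planned, and identify the lethal one as containing ivermectin.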